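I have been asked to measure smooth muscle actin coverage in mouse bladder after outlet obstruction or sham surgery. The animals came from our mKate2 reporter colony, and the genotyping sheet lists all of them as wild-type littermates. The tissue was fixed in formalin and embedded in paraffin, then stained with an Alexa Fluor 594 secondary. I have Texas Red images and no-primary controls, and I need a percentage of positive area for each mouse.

Could anything besides the dye and ordinary background be red here? In tissue that expresses mKate2, the protein can keep fluorescing through formalin, paraffin and dewaxing, so its cells get counted along with Alexa Fluor 594. These mice are wild type, however, and have no mKate2 to contribute. The existing stain will do.

I will set one threshold from the no-primary controls, apply it to images taken at the same exposure, and divide positive area by bladder wall area. Then I will average the fields for each mouse and compare the groups.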